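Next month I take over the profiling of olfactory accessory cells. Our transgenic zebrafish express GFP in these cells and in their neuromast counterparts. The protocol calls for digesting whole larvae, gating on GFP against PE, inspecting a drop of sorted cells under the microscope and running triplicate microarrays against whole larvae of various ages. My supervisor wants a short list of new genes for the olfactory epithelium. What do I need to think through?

A list copied from the highest ratios could pass off pancreatic enzymes as olfactory genes. They can outrank everything else here, even when the drop looks clean, while real markers wait at about 100 to 150 and familiar ones lower.

If autofluorescent cells are getting through, nontransgenic siblings should give events in my gate, so I will sort some alongside the transgenics. Both collections, age-matched whole larvae and the mixed reference will get qPCR for elastase 2 and an established accessory-cell gene.

If younger fish in the reference are merely inflating normal carry-over, the elastase enrichment should disappear against matched larvae, and I will use those instead. If it survives, I will try narrowing the gate when siblings give events. When they give none, I will try taking out the viscera, which ought to help if the pancreas weakly expresses the reporter. Success means less elastase with my known gene undiminished.

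Then I will assign the leading genes to tissues and see where known restricted markers land. Sorted RNA cannot tell me which cells a transcript came from. I will therefore sample through rank 150 at least, and give my supervisor only genes seen in the right cells by whole-mount in situ hybridization.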